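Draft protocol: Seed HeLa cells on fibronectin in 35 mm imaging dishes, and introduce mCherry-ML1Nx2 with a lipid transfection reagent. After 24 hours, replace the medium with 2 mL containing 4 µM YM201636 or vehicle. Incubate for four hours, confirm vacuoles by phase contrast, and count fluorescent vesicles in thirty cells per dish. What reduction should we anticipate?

Comments: Two treatments follow each other with only one aspiration between them, and the second is verified by a yes-or-no response. Material left from a first step can reduce delivery in the next, and a response that needs very little compound will still appear.

At full strength, this treatment can nearly eliminate labelled vesicles. However, YM201636 can readily precipitate when it meets transfection reagent, so the draft risks a partial, uneven reduction that could be mistaken for a drug-resistant pool. The phase-contrast check could pass regardless, as HeLa cells vacuolate mildly at 100 nM. The chemistry behind the precipitation is unknown, and a day's delay is not known to protect against it. Washing is a cheap precaution, although the best number of washes hasn't been established. Please revise as follows.

1. Warm at least 8 mL of complete medium per dish, and dilute the drug in a portion that has never contacted transfection reagent.
2. Wash all dishes, including controls, at least three times with about 2 mL of drug-free complete medium, keeping the cells wet.
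3. Add drug or vehicle and begin timing.
4. Search for crystals after dosing and before imaging, using the transfected vehicle dish for comparison.
5. Dose mock-transfected and untransfected cells in parallel. If the mock cells respond less, or crystals appear, repeat with additional washes.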